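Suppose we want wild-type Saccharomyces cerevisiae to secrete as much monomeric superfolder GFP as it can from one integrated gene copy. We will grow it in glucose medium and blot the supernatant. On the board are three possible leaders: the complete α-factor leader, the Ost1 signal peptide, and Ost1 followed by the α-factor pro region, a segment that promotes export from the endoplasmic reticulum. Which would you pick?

Many of you will pick the third, since it has two useful parts. Yet it secretes less than plain Ost1, and plain Ost1 equals or beats the first.

Think about the job being done. Give this GFP only the α-factor signal peptide and it mostly sits in the cytosol. The pro region rescues it chiefly by getting it into the ER. Ost1 needs no such rescue, presumably because it threads the protein in before folding can interfere. Meanwhile, the hybrid loses proportionally more to the vacuole through the receptor Vps10. Even the direct fusion loses some, so if you see green vacuoles, remove the receptor's first domain and expect about two and a half times the secretion.

You will hear other rankings from other labs, and for other proteins or hosts. So grow a few single-copy clones of all three, blot the cells as well as the medium, and judge by secreted product of the correct size. For today's problem, our pick is Ost1 fused directly to GFP.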